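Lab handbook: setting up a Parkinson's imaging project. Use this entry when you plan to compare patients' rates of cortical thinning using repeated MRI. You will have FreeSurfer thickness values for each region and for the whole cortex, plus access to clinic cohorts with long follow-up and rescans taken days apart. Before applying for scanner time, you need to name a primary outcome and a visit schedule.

1. List the measures that fit your biological question. Do not default to mean thickness to suppress noise. In healthy older adults, its change is only about as reliable as a typical region's, or slightly better. Regional rankings travel poorly between datasets, so use matching patient data below.

2. Process the scans with the longitudinal stream. In healthy adults, this adds about 0.25 to reliability on average, compared with processing each visit separately.

3. Select patients with at least four scans covering more than four years, and fit each person's slope in percent per year. Shorter records would give slopes with too much error in them.

4. Adjust those slopes for age, sex, cohort and scanner, and call their variance S. This represents the differences you hope to detect. Leftover noise raises it somewhat, while dropout of the fastest decliners can lower it.

5. Compute percentage differences between separate-day rescans, and call half their variance E. You halve it because each difference contains the errors of two scans.

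6. For each proposed schedule, sum the squared deviations of visit years from their mean to get T. Spend most of your planning effort here, because duration dominates. Three annual visits give T = 2, five visits within those same two years give 2.5, and visits at years 0, 3 and 6 give 18.

7. Calculate S/(S + E/T) for every candidate and schedule. This is the share of slope variation that is real, assuming linear change and independent errors. For orientation, healthy aging gives about 0.25 over two years and 0.7 over six.

8. Draft the application around your best-fitting measure and six to eight years of follow-up. If the patient calculation reaches your target, say 0.8, sooner, shorten the study accordingly. Otherwise, request the full period.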